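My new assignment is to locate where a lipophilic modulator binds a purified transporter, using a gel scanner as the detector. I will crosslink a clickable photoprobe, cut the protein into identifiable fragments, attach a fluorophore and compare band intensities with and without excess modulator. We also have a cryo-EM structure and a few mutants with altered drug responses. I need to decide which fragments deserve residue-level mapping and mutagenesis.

It is tempting to follow only the bands that fade. But a gel measures the same competition that can miss a lead in detergent-solubilized HCN1, where propofol does not clearly suppress AziPm labeling of S6 beside its own probable site. I should allow for that in this transporter.

Why would labeling persist? The probe might bind more tightly than the drug, the two might share the pocket, or the probe might just stick nearby without reporting drug binding. None of these is established for S6. I can repeat the comparison with less probe and the same amount of modulator, using a band known to fade as my control. A drop beyond replicate scatter would promote the candidate, while an unchanged band would leave all three explanations open.

My next step does not depend on choosing among them. Ranking is workable, if unproven against strict filtering, so fading bands will go first and reproducible steady bands will stay listed as unresolved. I will map and mutate the steady ones wherever our structure or mutants independently point to a neighboring pocket.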